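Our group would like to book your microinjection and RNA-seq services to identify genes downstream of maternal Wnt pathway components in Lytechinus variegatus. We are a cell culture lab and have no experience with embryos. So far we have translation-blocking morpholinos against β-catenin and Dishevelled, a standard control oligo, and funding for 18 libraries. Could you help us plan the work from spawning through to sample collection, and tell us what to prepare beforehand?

I'd use the 18 libraries for three oligos, two stages and three independent parental crosses.

1. Before booking dates, confirm ripe adult availability and seawater housing. Check both morpholinos against L. variegatus sequences, and prepare 1 mM aqueous stocks and fluorescent dextran.
2. Pilot roughly 0.1 to 0.5 mM, looking for animalization and reduced foxA. Maternal Dishevelled protein may blunt its knockdown, making dominant negative Dishevelled mRNA the fallback.
3. Spawn with 0.5 M KCl and require over 90% fertilization in a test sample. Inject unfertilized eggs for all three oligos, then fertilize and culture at 23°C. The β-catenin made just after fertilization can activate skeletogenic genes even in animalized embryos, so injecting zygotes could hide real targets. The timing may differ in your species, so confirm loss of the skeletogenic marker alx1 in the pilot.
4. Lyse 100 to 200 fluorescent embryos per sample at early and mesenchyme blastula, staged by controls, and store at −80°C for low-input libraries.

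Raise some siblings to confirm the phenotype before sequencing, and budget for second morpholinos to validate hits.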